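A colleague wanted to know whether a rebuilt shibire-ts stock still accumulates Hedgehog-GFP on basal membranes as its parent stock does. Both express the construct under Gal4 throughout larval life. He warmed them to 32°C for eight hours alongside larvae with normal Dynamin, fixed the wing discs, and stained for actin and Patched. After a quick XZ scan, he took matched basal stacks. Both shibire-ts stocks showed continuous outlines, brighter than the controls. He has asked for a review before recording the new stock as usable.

Start by matching the expression history to the claim. Basal imaging goes wrong when a steady-state pattern is used to predict where newly made Hedgehog will be, because protein induced together with the block forms apically biased puncta and does not build up basally. Here both stocks express throughout larval life, and the claim concerns only their accumulated basal signal. Basal stacks are the right measurement, and continuous outlines are the expected result.

He can finish the check in the ordinary way.

1. Confirm from his records that the groups were of similar age and had the same warming and handling. Time at room temperature before fixation matters, since it can partly release the block.
2. Use the actin stain and the existing XZ scans to select equivalent basal depths in each pouch, avoiding folds.
3. Verify that laser power and gain were the same throughout and that the outlines are not saturated.
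4. Draw a membrane mask from cortical actin in a consistent region of receiving tissue next to the source. Measure mean GFP intensity within it and subtract background. Intensity suits this signal, because continuous labelling cannot be reliably divided into particles.
5. Treat each disc as one observation, and plot the rebuilt, parent and unblocked groups together. The rebuilt stock should resemble its parent and exceed the unblocked control.
6. Inspect orthogonal views of the stacks for cytoplasmic particles containing both GFP and Patched. These should be essentially absent from blocked receiving cells.

If the measurements agree with his visual impression, he can record the stock as usable. He needs no timed induction or additional apical series for this purpose. The entry should say that constitutively expressed, tagged Hedgehog accumulates basally after eight hours of Dynamin inhibition. The images do not establish when that protein was made or how it arrived, and his stock check depends on neither.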